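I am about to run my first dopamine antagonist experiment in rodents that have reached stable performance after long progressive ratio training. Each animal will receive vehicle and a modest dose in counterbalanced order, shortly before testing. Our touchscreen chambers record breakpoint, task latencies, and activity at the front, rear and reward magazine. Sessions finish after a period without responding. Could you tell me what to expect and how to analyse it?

Be prepared for animals that work as hard as usual but move around less. When exposure is marginal, spontaneous activity can fall before breakpoint does. The customary approach of checking breakpoint and then using latencies to exclude motor effects can miss this entirely, because all those measures come from a rehearsed, cued routine.

Write down one forecast for that routine and another for activity. For a borderline dose, I would forecast little change in breakpoint, collection latency or post-reinforcement pause, and a drop in activity of perhaps a quarter. Do not size your expectations from lever experiments, where suppression is often greater.

Once you have data, convert every count into a rate by dividing by the duration of its session. Otherwise, an animal that quits early will look less mobile simply because it was recorded for less time. Compare drug and vehicle within animals, one zone at a time.

Then read the measures together. Reduced rates with a preserved breakpoint mean you should regard the drug as active, and your next pilot should lengthen the injection delay before it raises the dose. A breakpoint shift with an activity change only beside the screen suggests a change in engagement. A lower breakpoint with lower front, rear and magazine rates suggests general motor suppression, so you could not credit motivation alone.

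Confirm your interpretation using another antagonist of the same receptor. Run fresh vehicle sessions for it, as control breakpoints can wander between experiments by as much as the effect you are seeking.

Hold these expectations loosely, since they rest on sparse evidence from male mice. The idea that practice protects responding has not been directly tested here, and a drug could reduce movement by acting outside the brain. Another dose or delay may change which measure falls first. With brief training, harder responses or another drug class, measure both again to establish the order.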